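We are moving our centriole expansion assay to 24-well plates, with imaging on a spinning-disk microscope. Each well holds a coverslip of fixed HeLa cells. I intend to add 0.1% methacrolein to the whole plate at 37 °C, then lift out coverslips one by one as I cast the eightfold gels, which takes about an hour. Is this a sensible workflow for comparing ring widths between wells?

No, because handling order would create apparent differences between wells. Methacrolein anchoring works best at about 7–10 minutes, after which centrioles expand less. A coverslip lifted at 20 minutes will already give rings roughly 15% narrower, and later ones will probably fare worse. Stagger the additions so that every well gets eight minutes, aspirate on time, and wash three times in PBS for 5 minutes each before casting. The window rests on little data, so check your first and last coverslips: ring width divided by its known native width should equal the gel's swelling factor.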